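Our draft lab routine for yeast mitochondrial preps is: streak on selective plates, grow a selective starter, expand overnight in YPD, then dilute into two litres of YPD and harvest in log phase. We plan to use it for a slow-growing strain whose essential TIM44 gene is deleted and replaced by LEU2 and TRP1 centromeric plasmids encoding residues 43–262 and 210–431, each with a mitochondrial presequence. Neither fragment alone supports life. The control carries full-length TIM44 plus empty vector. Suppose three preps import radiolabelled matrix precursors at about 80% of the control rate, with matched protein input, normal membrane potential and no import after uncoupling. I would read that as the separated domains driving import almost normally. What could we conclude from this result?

Your matched input, normal potential and uncoupled control make a good case that this is real import by healthy mitochondria. What remains is which form of Tim44 is driving it, so consider what can happen to the two genes between the plate and the harvest.

Plasmid loss is the obvious concern in YPD, but a cell that loses either fragment stops growing, so the strain supplies its own selection. Such cells should remain a small minority and would tend to lower the import rate. The control can lose its empty vector harmlessly.

The plasmids can also change while being retained. Both encode residues 210–262, so unless you recoded that stretch, they share about 160 base pairs, ample for homologous recombination in yeast. An exchange there joins the presequence and N-terminal part of one construct to the C-terminal part of the other, rebuilding full-length TIM44. That would be rare, but your strain grows slowly, and a repaired cell should outgrow its neighbours through the starter, the overnight and the two litres. For illustration, a cell dividing twice as fast gains a thousandfold for every ten doublings of the rest. Selective medium would not reliably stop this, because recombinants can keep both markers. Nor does agreement among three preps exclude it, since each faces the same selection and all may share a stock.

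If both fragments are imported and stay separate, they could still associate and function, so your reading is possible. But a culture largely overtaken by recombinants could give the same 80%, with the same potential and uncoupler sensitivity.

You could therefore conclude that these mitochondria import almost normally, but not yet that separated domains are responsible. Before claiming that, immunoblot those same preps with antibodies recognising both fragments, beside a dilution series of control mitochondria. If both fragments are present and full-length Tim44 is undetectable down to a few percent of control, your reading is well supported. If full-length protein appears, the rate cannot be assigned to the fragments.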